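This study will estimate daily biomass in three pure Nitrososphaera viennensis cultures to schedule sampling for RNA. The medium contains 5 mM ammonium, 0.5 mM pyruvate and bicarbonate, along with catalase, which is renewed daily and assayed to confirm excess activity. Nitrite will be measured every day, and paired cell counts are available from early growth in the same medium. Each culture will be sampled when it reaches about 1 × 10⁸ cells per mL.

We will convert nitrite directly to density, multiplying nitrite formed by the early yield and adding the starting count. Yield is the rise in cells divided by the rise in nitrite. This conversion overestimates biomass when cultures rely on pyruvate to remove peroxide and exhaust it, since oxidation can outlast growth. Such cultures need pyruvate at half their ammonium or more. Here, active catalase removes peroxide throughout, so the medium will remain as specified. Sampling will follow the nitrite estimate, with a routine count recorded at collection.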